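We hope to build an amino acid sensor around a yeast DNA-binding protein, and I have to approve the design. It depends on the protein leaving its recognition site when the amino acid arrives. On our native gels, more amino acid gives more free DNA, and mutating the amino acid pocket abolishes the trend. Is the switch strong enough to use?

Most people would fit free DNA against dose. But an amino acid that prevents nonspecific protein-DNA precipitation can give that curve with affinity almost untouched, and the pocket mutation would abolish that too.

I'll measure soluble complex separately from free DNA, wells, smear and missing signal, all relative to the DNA-only lane's total. Free DNA gained without complex lost suggests solubilization. Then I'll centrifuge samples and determine Kd in solution with and without saturating amino acid. Approval requires an increase clearly larger than replicate error and the change from a nonbinding analogue.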